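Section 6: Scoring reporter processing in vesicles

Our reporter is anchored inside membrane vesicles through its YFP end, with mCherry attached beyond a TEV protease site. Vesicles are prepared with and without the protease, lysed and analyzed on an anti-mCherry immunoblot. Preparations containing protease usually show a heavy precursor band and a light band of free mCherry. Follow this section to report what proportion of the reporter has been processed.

1. Treat the light band's share as provisional. Immunoblots can miss most liberated mCherry, so weak product can accompany mostly processed reporter.
2. Probe duplicate samples with anti-GFP and compare product/(product + precursor) between antibodies. Each cut creates both fragments, so a gap indicates unequal detection.
3. Permeabilize the vesicles and image the fraction of mCherry released, using protease-free vesicles as the baseline. Uncut reporter stays anchored, so this measures processing without blotting.
4. Quote a percentage only when these checks support it. The bias is documented in few setups, and ours may differ.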